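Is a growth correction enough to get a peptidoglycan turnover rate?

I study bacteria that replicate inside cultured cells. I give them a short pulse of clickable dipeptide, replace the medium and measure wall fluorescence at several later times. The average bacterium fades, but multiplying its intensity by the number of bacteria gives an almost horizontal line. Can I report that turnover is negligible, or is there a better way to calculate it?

**Best answer:** No calculation on that curve alone can settle it. Bacteria may go on using probe that the wash left behind, replacing label as fast as they lose it. Growth correction cannot detect this, and excess unlabeled D-Ala-D-Ala does not reliably prevent it.

Find a rapid, reversible inhibitor that abolishes labeling when added alongside your probe. MP265 at 125 µM suits Chlamydia, but species that build septa independently of MreB may need something else. Avoid β-lactams and D-cycloserine, since both allow incorporation.

Repeat your chase with and without the blocker, sampling at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Fit background-subtracted total signal per infected cell under the block to A·exp(−kt) + C, and quote k as loss during synthesis arrest. Also remove the drug from some wells after an hour. Label reappearing without new probe exposes the reservoir. Exclude lysis, check viability and try a second blocker.

Evidence beyond Chlamydia is thin, and a full sacculus may really turn over slowly. If your two chases agree, keep the simpler one.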